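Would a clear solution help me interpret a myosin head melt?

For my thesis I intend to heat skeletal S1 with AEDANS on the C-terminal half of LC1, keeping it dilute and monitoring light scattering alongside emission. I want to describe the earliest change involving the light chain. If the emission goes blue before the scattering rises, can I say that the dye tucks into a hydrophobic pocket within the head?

Not from those two signals. The blue step in this preparation doesn't require large aggregates, but low scattering fits both burial in a soluble complex and LC1 simply letting go. Letting go is easy to overlook because one expects it to expose the dye and redden the light. In fact, unbound AEDANS-LC1 peaks about 5 nm to the blue of the bound form.

See how your own material behaves by giving a second cuvette to labelled LC1 only. Use the same labelling batch and buffer, with excess dye removed from both samples. Take several spectra of each at the starting temperature, then put the LC1 through the same heating schedule.

If LC1 stays at or above the starting wavelength of S1 throughout, dissociation can't be the whole story, and burial is worth following up. If it ever falls below, you have learned that dissociation could contribute. To go further, you need an independent readout showing that enough chain comes off, at the right point, to produce your step. Without one, tell your examiners that the dye's environment changes on heating, and offer both mechanisms.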